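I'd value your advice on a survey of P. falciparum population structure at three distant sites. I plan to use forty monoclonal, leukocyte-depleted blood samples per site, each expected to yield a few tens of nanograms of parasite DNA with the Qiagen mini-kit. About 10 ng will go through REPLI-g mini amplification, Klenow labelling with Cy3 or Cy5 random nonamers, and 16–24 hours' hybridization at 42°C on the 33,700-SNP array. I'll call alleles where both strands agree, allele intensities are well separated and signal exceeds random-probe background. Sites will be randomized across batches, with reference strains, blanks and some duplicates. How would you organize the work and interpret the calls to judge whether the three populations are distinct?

The array measures labelled DNA binding to allele-specific probes, so amplification errors matter only if they change the relative signals. Ten nanograms represents roughly 400,000 parasite genomes, and the REPLI-g polymerase proofreads, making any copying error a negligible fraction at a given locus. Uneven amplification of this AT-rich genome will weaken some signals, but in haploid, monoclonal samples that mainly produces missing calls under the stated filters. To mimic population structure, failures would have to track site, which randomized batches make unlikely.

Residual human DNA could add background or dilute the parasite signal. Leukocyte depletion should keep this modest, and a serious problem would appear as low call rates.

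The plan is sound. Process reference strains and duplicates through amplification onward, balance dyes across sites, and use their concordance to fix thresholds. Retain SNPs called in roughly 90% of samples at every site, excluding poor samples and variable multigene families. Thin linked markers and near-identical isolates, then run principal components analysis and estimate pairwise FST, permuting site labels. Without differentiation, sites will intermingle and FST will lie near zero. Separation by site across many chromosomes, unrelated to batch or missingness and persisting without drug-resistance loci, would support distinct populations.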